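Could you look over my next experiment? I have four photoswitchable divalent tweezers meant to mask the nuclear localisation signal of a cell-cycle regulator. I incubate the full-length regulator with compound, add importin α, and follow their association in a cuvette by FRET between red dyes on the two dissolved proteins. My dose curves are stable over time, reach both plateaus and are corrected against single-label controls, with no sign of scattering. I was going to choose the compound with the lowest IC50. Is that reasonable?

Yes, go ahead with that comparison. Fit each corrected dose curve, keep protein concentrations, illumination and timing identical, and choose the lowest reproducible IC50, allowing ties where the uncertainty requires them. Rankings of these tweezers can go wrong in pull-downs, where sticking to glutathione Sepharose hides real inhibitors, or when compound is asked to displace a tight complex. Your proteins meet in solution with no resin, and the compound is already present when importin arrives. Neither problem applies, so switching to a peptide anisotropy assay is unnecessary.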